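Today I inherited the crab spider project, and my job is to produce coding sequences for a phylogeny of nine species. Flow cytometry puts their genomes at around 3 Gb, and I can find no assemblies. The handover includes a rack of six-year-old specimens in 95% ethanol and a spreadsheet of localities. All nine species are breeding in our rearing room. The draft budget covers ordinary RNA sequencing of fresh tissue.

Do I need the old rack? If fresh animals meant seasons of fieldwork, I would try whole-body TRIzol extraction and amplified cDNA on those specimens, since RNA can survive years in strong ethanol. But every species is alive down the corridor, so fresh tissue costs me almost nothing, and the budget stands. I will confirm identifications, snap-freeze animals from the colonies, extract RNA, and order standard poly(A) libraries. Then I will assemble the reads, remove feeder insect and microbial transcripts, check BUSCO recovery, and assign orthologs. The preserved spiders can remain vouchers.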